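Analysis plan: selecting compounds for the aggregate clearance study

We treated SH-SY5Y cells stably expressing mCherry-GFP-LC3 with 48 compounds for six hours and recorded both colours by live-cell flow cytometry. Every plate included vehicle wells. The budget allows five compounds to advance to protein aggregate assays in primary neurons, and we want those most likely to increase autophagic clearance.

Ranking will use each channel separately, because mCherry can fall almost as much as GFP within six hours, cancelling real flux in their ratio. We will repeat the treatments alongside cells expressing mCherry-GFP without LC3. For each channel, R = (treated/vehicle in LC3 cells) / (treated/vehicle in control cells). Autolysosome formation is 1 − R(GFP), and degradation is 1 − R(mCherry). We will rank by formation, advancing compounds whose two scores both exceed vehicle variation across three independent experiments. Findings differ between laboratories, so a starvation time course will first check whether our cells lose mCherry.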